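A marker that persists tells you about its bearer's past as well as its present. Natural killer cells, for example, acquire the surface protein CD3 by touching activated T cells. An immunologist who discards everything bearing CD3 loses real killer cells, having mistaken an earlier encounter for identity.

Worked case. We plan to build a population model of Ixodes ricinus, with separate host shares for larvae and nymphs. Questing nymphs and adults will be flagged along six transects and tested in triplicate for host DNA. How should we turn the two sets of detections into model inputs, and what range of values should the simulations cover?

An adult's host DNA, like borrowed CD3, may come from an earlier encounter. Entering it all as nymphal feeding would make the two stages look too alike.

Larval host DNA can survive both molts, even appearing alone, so individual adult results have no assignable stage. Take each host's larval share, L, from questing nymphs, and its share of adult detections, A, counting both hosts in credible mixed results. Assuming comparable cohorts and detectability, its nymphal share is roughly (A − fL)/(1 − f), where f is the larval fraction of adult detections. Laboratory findings on carryover are mixed, so check predictions across a wide range of f, dropping values that give negative shares. Keep only those that hold throughout.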